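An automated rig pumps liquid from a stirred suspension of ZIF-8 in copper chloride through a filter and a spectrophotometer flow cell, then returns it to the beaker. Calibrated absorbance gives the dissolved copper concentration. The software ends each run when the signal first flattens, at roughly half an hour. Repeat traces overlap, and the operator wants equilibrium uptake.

Question 1. Does the flat signal establish equilibrium?

No, it may mark a turning point. ZIF-8 can transform and return about a fifth to a quarter of the captured copper, even in repeatable runs.

Question 2. What should change?

Disable the automatic stop and record for 24 hours. Once late readings stay constant, subtract that concentration from the initial one and multiply by total volume over starting sorbent mass.

Question 3. Is release certain?

No, evidence across laboratories is mixed. Check your extended trace for a rise exceeding drift and replicate scatter.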